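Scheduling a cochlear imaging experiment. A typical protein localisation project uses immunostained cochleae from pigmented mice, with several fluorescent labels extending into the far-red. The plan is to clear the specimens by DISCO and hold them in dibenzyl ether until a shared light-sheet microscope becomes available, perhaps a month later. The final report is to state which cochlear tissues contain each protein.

Book the microscope first, and image within a week of DISCO clearing. After one to two weeks in dibenzyl ether, nearly all such cochleae develop nonspecific far-red and near-infrared fluorescence in the stria vascularis, which can outshine real staining. A report may safely call this an artefact probably caused by prolonged solvent exposure. Declaring it to be pigment autofluorescence or trapped dye would go too far. If the wait cannot be shortened, clear in ethyl cinnamate, where signal and background can stay stable, and image within a few weeks.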